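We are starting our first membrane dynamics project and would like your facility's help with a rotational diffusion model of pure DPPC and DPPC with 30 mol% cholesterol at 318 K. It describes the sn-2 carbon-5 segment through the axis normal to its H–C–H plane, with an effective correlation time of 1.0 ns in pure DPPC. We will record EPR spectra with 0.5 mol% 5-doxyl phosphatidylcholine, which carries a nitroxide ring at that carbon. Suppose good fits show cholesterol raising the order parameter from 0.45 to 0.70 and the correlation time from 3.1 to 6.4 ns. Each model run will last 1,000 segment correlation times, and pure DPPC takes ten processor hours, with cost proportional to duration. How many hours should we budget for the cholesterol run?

The tempting calculation multiplies ten hours by 6.4/3.1 and gives about 21 hours. It assumes that cholesterol slows the native segment by the same factor as the probe, so that is the step to examine.

Poor fitting is not the obvious concern, given your supposition, and 0.5 mol% label should barely alter the bulk membrane. Nor is there an axis mismatch, since the principal nitroxide axis lies roughly along the normal to the original H–C–H plane. That geometry makes the probe a reasonable guide to ordering trends.

Rates are another matter. Every molecule you observe has a bulky ring in place of two hydrogens, however dilute the label is. Its correlation time is already three times your native value. If cholesterol packing hindered that ring while leaving the small, fast motions of a methylene nearly unchanged, you would obtain exactly these spectra and equally good fits. Nothing in the EPR design distinguishes this from real slowing of the segment, and taking a ratio cancels the ring's influence only if it is the same in both membranes.

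The higher order does not rescue the estimate, because order describes angular range and not speed. At a fixed rotational diffusion coefficient, a more confined axis explores its range sooner. For wobbling in a cone, raising the order from 0.45 to 0.70 would roughly halve the effective correlation time, while greater friction would push it back up. On limited experimental evidence, rather than from your numbers, cholesterol raises chain order much more clearly than it slows fast local motion, though results differ between laboratories.

I am therefore confident that these data do not justify 21 hours, though much less sure of the true cost. Pencil in about ten hours, corresponding to a segment time near 1 ns, and treat it as provisional in either direction. Before fixing the allocation, obtain the native time from deuterium relaxation and order measurements on carbon-5-deuterated DPPC with cholesterol, analysed using your model's definition. The final budget is ten processor hours for each nanosecond of that time.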